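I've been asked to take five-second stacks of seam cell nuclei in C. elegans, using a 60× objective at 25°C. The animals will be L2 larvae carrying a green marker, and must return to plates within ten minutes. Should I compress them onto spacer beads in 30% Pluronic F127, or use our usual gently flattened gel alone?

The second option leaves the clearance loosely controlled, and small boundary differences can have outsized effects on motion. A slight kink in a simulated flask wall, for instance, markedly lowers the swirling liquid's crest.

For clearance to matter here, the animal must be able to overcome the gel. Adults can, covering around 120 µm in five seconds, and may need squeezing to about half their width with 30 µm spacers. But mine are larvae, which this gel holds by itself.

Gel alone it is. I'll keep it at 4°C, mount within two minutes, flatten gently and let it set. Labs' experiences with these mounts differ, so I'll confirm stillness as the first stacks come in.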